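When does a solvent stop being just a solvent? The RNA-cutting enzyme RNase P tolerates plenty of DMSO with a simplified substrate in high salt. Give it a more natural substrate in less salt, and a few percent slows it, possibly by loosening the RNA's fold.

Now take isolated lymph vessels, which contract on their own. Replace their glucose with supposedly inert sorbitol, and they beat more slowly at the same osmolarity, perhaps because they metabolise it. Each time, something plentiful in the background turns out to be active.

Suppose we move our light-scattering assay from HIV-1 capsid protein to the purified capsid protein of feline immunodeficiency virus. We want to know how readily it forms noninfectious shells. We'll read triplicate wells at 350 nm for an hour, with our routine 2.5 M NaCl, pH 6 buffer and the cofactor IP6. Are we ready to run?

Notice that every well contains the same huge dose of one additive. Any slight influence it has is magnified, and no comparison reveals it. Our salt stands where DMSO and sorbitol stood, although the chemistry may be quite different. From a flat trace, we might wrongly call this protein a poor assembler.

There is a precedent. For unknown reasons, HIV-2 capsid protein can refuse to assemble in NaCl, even at 3 M with IP6, yet respond to 1 M glutamate within minutes. Not every laboratory finds this, and the cat protein needs its own test. So add wells comparing sodium chloride and sodium glutamate at 1 M. Run both at pH 7.0 too, where HIV-2 makes cones and tubes instead of mostly spheres. Then examine cloudy wells by electron microscopy, because aggregates also scatter.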